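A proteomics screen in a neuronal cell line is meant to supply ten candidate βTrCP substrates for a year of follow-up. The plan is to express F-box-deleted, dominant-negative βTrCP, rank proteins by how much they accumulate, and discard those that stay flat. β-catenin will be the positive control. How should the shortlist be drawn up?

Work backward from the ways a protein can stay flat. It can be independent of βTrCP, or dependent but unresponsive to the construct. The second class exists among targets of HIV-1 Vpu, even when a control substrate is rescued, though it could be rare or common in neurons. Rising β-catenin therefore cannot separate the classes.

Both need another test. Since βTrCP works within a Cullin1 ligase, add separate arms with MLN4924 and dominant-negative Cullin1, against vehicle and empty vector. A protein that responds to neither, while β-catenin responds to both, can move down the ranking. One that responds to either stays in.

Neither treatment identifies an F-box protein, so the next step must remove βTrCP itself. Its paralogs can cover for each other, which calls for knocking out βTrCP1 and βTrCP2 together and sequencing every allele. They are not always equivalent, which calls for restoring each separately.

Give the ten places to proteins whose turnover largely stops in the knockout and resumes with add-back, including any that stayed flat in the original screen.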